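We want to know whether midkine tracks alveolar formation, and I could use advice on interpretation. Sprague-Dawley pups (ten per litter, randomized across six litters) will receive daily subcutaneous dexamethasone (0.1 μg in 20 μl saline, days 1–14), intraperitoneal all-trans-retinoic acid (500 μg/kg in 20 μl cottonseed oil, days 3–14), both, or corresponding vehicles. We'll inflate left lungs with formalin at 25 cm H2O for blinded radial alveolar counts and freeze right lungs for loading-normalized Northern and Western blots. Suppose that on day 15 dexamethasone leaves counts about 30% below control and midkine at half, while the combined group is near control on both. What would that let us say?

The radial alveolar count was developed on human lungs, where a line runs from a respiratory bronchiole to the nearest septum or pleura. It relies on a consistent landmark and comparable inflation. Rats essentially lack respiratory bronchioles and have little interlobular septation, but a line from the terminal bronchiole to the pleura serves the same purpose. With fixed-pressure inflation and blinded counting, any offset should be shared across groups. Because the method counts airspaces crossed, it is also fairly insensitive to distension, and a 30% artefact is unlikely. Rats septate mainly between days 4 and 14, so the treatment covers the right period.

The blots assume comparable tissue per unit loaded. Dexamethasone thins the septa and changes their cell mixture, which could lower whole-lung midkine without lowering expression per cell. Explaining a halving would require the producing cells' share to fall by about half. A partial contribution is plausible, but it would affect the explanation for the association more than its existence.

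The larger limit is that retinoic acid directly induces midkine, and glucocorticoids can suppress it, so both drugs could move midkine and septation independently. The retinoic-acid-only group helps here: raised midkine with unchanged counts would show that the two can be uncoupled, although normal septation may already be near its ceiling.

The supposed result would support saying that dexamethasone impairs alveolar formation and lowers lung midkine, that concurrent retinoic acid largely prevents both changes, and that midkine therefore tracks alveolarization across these treatments at day 15. The combined group should be compared directly with dexamethasone alone to establish that protection. Showing that midkine follows septation over time would need earlier samples, such as days 4, 7 and 10, and showing that it mediates the protection would require blocking or supplying it.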